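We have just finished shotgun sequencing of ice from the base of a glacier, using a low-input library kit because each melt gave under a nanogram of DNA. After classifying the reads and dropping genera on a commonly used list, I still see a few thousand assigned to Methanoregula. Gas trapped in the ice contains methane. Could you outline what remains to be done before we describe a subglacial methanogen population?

Announcing a population now would mistake passing a filter for evidence of origin. Methanogen DNA can enter during extraction, shotgun libraries capture it too, and lists derived from bacterial work overlook it. Trapped methane cannot settle the matter.

Sequence sterile-ice, extraction, and library blanks through the identical workflow, using a database that includes archaea. Map unfiltered sample and blank reads to the same methanogen references, comparing counts and variants, and check matches for barcode leakage. Claim probable residence only for signals that recur in independent extractions and are absent from blanks.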